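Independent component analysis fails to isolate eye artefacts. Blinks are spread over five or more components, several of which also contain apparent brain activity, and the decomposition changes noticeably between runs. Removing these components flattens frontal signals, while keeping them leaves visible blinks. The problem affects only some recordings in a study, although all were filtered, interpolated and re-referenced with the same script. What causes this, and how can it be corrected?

The likeliest cause is rank deficiency: ICA is being asked for more components than there are independent signals. Each interpolated channel is a combination of the others, and average referencing removes one more dimension. The same script therefore affects recordings differently, depending on their bad channels, and rounding error can hide the loss from automatic rank checks.

To confirm it, see whether the failures have more interpolated channels, and plot the eigenvalues of the channel covariance matrix on a log scale. Count those before the abrupt drop to nearly zero. If ICA returned more components than that, refit as follows:

1. Return to the data before interpolation and drop the bad channels.
2. Make a training copy high-passed at 1 to 2 Hz. Remove gross movement and breaks, but keep ordinary blinks.
3. Run extended Infomax or Picard with the component count set to the rank, using the pca option in EEGLAB or n_components in MNE. For example, 64 channels with five bad ones and an average reference normally give 58.
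4. Apply the weights to your analysis data, with identical channels and reference, and remove the ocular components, usually one to three.
5. Interpolate the bad channels last.

If the component count was already right, the next suspect is large, irregular artefacts. Components active in only one stretch point to movement or a shifted cap, so cut that stretch or decompose it separately. Then consider too little data. A rough minimum is 20 to 30 times the squared component count in samples, or about five to eight minutes for 64 components at 250 Hz. Fit fewer components for short recordings. Finally, look for near-identical neighbouring channels, which suggest gel bridging, and drop one of each pair.

Success means similar blink components across random seeds, and a blink-locked average that loses the blink while blink-free frontal EEG is preserved. Rerun every recording through the corrected pipeline. For stubborn cases, use EOG regression or reject the blink epochs.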